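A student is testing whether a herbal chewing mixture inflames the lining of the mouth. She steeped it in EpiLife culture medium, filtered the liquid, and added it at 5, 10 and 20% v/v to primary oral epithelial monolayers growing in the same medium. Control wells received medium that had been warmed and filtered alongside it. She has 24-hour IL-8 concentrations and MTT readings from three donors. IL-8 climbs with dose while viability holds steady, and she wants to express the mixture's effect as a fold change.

The IL-8 in each well arises from the cells' resting secretion, their response to the carrier liquid, and their response to whatever the product released into it.

Call the concentration with medium alone M, with product-free carrier B, and with extract E. Then:

E/M = (B/M) × (E/B).

The familiar fold change is therefore the vehicle effect multiplied by the product effect. It describes the product alone only when B/M is close to 1.

That condition can fail when the carrier is artificial saliva. Even a protein-free recipe at 5–20% v/v can raise IL-8 dose-dependently in these monolayers, by up to roughly 15-fold, with normal viability. The effect varies with recipe, cytokine and model, and three-dimensional tissues tend to show no consistent IL-8 rise. Work with saliva therefore starts by measuring blanks and choosing the recipe, percentage and model together.

Here, the mixture was steeped in the cells' own medium, and the control medium was handled identically. The control already is the matched blank, so B = M and the product effect reduces to E/M. No saliva titration is needed, and the ordinary calculation is right:

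1. Confirm that each ELISA reading lies within the standard curve, and multiply it by its dilution factor.
2. Average the replicate wells for each donor and dose.
3. Divide each average by the same donor's control average.
4. Take logarithms of these ratios and assess the dose trend, treating donors as the independent replicates.
5. Report the geometric mean fold change at each dose, together with individual donor values, absolute concentrations and viability.

The student can attribute the rise to the herbal extract under these culture conditions. The steady MTT readings add that it occurs at doses causing no detectable loss of viability.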